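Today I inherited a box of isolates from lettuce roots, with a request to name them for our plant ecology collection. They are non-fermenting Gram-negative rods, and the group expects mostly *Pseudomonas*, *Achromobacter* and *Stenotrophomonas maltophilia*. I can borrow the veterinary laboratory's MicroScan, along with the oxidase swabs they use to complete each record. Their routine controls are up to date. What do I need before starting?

Possible *S. maltophilia* plus a typed-in oxidase result is what catches my eye. That species' reading can depend on the product, and a positive alone can make MicroScan name another non-fermenter. Routine controls won't show this. I'll test the swabs and a second brand on the controls and about ten confirmed *S. maltophilia*, preferring whichever reads that species negative while detecting the positive control. Suspect swab positives get checked with the second brand, and I'll recalculate from unchanged wells using the better-verified reading. Double positives stay. Evidence is thin, so I'll tally disagreements myself.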